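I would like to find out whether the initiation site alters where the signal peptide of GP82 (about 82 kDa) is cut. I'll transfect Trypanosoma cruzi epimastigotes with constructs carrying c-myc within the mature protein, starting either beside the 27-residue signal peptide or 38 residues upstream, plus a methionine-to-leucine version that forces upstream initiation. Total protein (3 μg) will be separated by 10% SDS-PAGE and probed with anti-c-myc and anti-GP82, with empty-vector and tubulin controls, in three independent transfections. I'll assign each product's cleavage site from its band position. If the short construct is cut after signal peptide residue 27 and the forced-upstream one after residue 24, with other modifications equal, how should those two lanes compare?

Let's draw the two products after cleavage, numbering from the start of the signal peptide. The short construct loses residues 1–27, so its mature protein begins at 28. The forced-upstream construct loses the 38-residue extension plus residues 1–24, so it begins at 25. The extension and the substituted leucine both leave with the signal peptide. Our mature proteins differ by just three residues, roughly 0.33 kDa, or 0.4% of 82 kDa.

Now suppose we finish with clean controls and wrongly conclude that initiation does not affect cleavage. Empty vector has established specificity, tubulin has checked loading, and both antibodies have identified the product. None has tested whether band position can report a three-residue difference.

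On a typical 10% minigel, that difference corresponds to roughly 0.1 mm of migration. The bands are likely to be around a millimetre thick, with glycosylation adding breadth, and ordinary lane distortion can exceed the expected shift. We would need a difference of a few kilodaltons to be confident, so this failure is almost certain. Both antibodies recognise the shared mature region, and repeating the transfection adds no resolution.

We could probably detect complete failure of cleavage, because retaining all 65 residues adds about 7 kDa before any changes in modification. That is a much coarser question than where the cut falls.

We should expect the two lanes to show indistinguishable bands at about 82 kDa, even though the cleavage sites differ, so we cannot assign those sites from position. Instead, we should immunopurify each product through c-myc and identify its N-terminus by Edman sequencing or mass spectrometry, ideally labelling the free N-terminus before digestion. Finding termini at residues 28 and 25 would establish the difference. The blot remains useful for expression and gross processing.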